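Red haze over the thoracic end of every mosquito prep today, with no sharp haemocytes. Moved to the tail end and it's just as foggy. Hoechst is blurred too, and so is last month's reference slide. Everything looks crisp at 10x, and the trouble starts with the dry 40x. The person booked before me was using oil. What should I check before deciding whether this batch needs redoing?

Check the front of the dry 40x for oil. A blurred reference slide and a crisp 10x image point to that objective, so don't redo the batch yet.

Inspect the front lens under angled light, removing the objective if your facility allows it. Blot any oil with lens tissue, then wipe gently with fresh tissue moistened with the approved lens cleaner, using each piece once. It often takes several passes. Check the coverslips too, including the reference slide, because they may have picked up oil and will put it straight back. Take care not to slide them over soft mountant.

Now try the reference slide again. If it is still hazy, check that any correction collar matches your coverslips, usually 0.17 mm, that the slide has its coverslip facing the objective, and that the objective is screwed fully home. If the blur persists, ask the facility manager to inspect it, as oil can seep inside a dry lens. Meanwhile, keep your slides cool and dark, or image them on another microscope.

Once the reference looks sharp, look at today's preps again. Only redo those that still lack countable cells. Sharp nuclei with persistent red haze would then suggest a separate staining problem. Retake any 40x images you collected today.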